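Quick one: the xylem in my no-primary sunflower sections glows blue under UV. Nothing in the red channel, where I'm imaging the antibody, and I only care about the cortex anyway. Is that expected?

Yes, that's normal. Lignin in the xylem walls fluoresces blue under UV, and since your no-primary control is clean in the red channel, it won't interfere with your cortex labeling. Just image the control and labeled sections at the same red settings and carry on. A quick UV image makes a handy map of the vascular bundles, but take it after the red one to avoid bleaching your label.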